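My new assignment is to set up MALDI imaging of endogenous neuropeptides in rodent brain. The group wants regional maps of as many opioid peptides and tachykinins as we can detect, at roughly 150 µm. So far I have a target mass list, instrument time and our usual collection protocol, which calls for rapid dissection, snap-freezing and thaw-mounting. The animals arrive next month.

The decision that matters most comes before the freezer. Cold only suspends peptidases, so they will work throughout dissection and probably again on the slide. Our protocol could leave me mapping leftovers, with some regions falsely blank. Heat disables the enzymes for good and should give severalfold more signal for many intact peptides.

I need a conductive stabilizer already at 95 °C. Each fresh, whole brain goes into the holder, which I evacuate, and heating begins at a fixed delay of no more than a minute after decapitation. I will use the fresh-tissue program that preserves structure and let it finish so that the core is treated. Only then will I freeze the brain and store it at −80 °C. Slight flattening and small voids are acceptable at our pixel size.

The gain varies and rests on limited evidence, so I will pilot both preparations with root-mean-square normalization. In each region, substance P should rise while substance P(1–9) falls. If I cannot get a stabilizer, I will map abundant peptides, report fragment-to-parent ratios and never equate undetected with absent.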